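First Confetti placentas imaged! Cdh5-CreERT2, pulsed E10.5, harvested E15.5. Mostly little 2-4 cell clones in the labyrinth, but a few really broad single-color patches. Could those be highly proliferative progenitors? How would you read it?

They could be, but my first bet is trophoblast. An E10.5 pulse can label syncytiotrophoblast layer I, where color could spread through shared cytoplasm without division, and sinusoidal giant cells. Neighboring clones may also share a color. Your 2-4 cell clones suggest that one or two divisions is typical.

1. Check identity, since trophoblast labeling with Confetti is uncertain. Exclude ERG-negative, MCT1-positive patches lining maternal blood spaces.
2. Check labeling density. Patches confined to heavily labeled regions and common colors suggest merging, while isolated patches in rare nuclear GFP are more convincing.
3. Count ERG-positive nuclei in confocal stacks of 100 µm sections, since a few elongated cells can look broad and thin sections truncate clones.
4. If they're endothelial, repeat with a fifth to a tenth of the tamoxifen. Merged patches should dwindle, while true large clones persist as a similar fraction. An E12.5 harvest will show whether founders start well separated.

If large endothelial clones persist, compare their frequency with a model of equivalent cells dividing randomly before calling them progenitors, because chance alone produces some big ones.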